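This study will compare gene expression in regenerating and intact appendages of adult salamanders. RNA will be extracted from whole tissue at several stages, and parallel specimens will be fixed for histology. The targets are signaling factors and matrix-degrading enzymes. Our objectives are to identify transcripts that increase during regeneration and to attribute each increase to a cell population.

Differential expression will initially be reported as whole-tissue enrichment, with resident cells and accumulated erythrocytes both named as possible sources. Nucleated newt erythrocytes contain TGFβ1, BMP2 and metalloprotease transcripts and collect in stump and blastema vessels, so a fold change need not indicate local induction. Support is limited to one species, and results elsewhere are inconsistent. We will therefore check the effect directly.

Whole blood will be assayed with the tissues at each stage. Where it is positive, we will isolate erythrocytes to exclude leukocytes, confirm purity under the microscope and repeat the assay. Controls lacking reverse transcriptase will reveal amplification from their genomic DNA.

Attribution will rest chiefly on stage-matched in situ hybridization, with negative controls for autofluorescence. Scorers will identify erythrocytes and vessel walls explicitly, since nuclear stains also label red cells. Antibody staining will be secondary because proteins can leave the cells that made them.

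Any erythrocyte contribution will be presented as a potentially functional finding, without claiming that regeneration requires it.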